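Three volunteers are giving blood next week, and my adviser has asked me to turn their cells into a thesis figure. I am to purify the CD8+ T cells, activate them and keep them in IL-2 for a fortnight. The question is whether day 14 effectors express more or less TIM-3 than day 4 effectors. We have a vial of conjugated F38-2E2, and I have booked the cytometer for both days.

I need to decide what "express" means before the first harvest. Our routine stain detects exposed protein, but late effectors can carry a large internal stock. Surface TIM-3 could go down as the whole-cell amount goes up, and my figure would point the wrong way. So it needs both measurements, side by side.

After CD8 and fixable viability staining, I'll split each sample between two wells. Both get saturating F38-2E2 for 30 minutes on ice, 2% paraformaldehyde for 15 minutes and 0.1% Triton for five, with washes between. After serum blocking, the total well gets another 30 minutes with the conjugate, while the surface well sits in buffer. I'll wash twice and acquire.

Subtracting identically processed fluorescence-minus-one medians gives me surface S and total T. I'll plot each volunteer's fold change in both, treating any fall in S/T as only a relative sign of an inward shift.

This assay is unproven, so this week I'll check that the epitope and dyes survive and titrate the second stain on unstimulated Jurkat cells. I'll also freeze lysates at both harvests for a confirmatory blot.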